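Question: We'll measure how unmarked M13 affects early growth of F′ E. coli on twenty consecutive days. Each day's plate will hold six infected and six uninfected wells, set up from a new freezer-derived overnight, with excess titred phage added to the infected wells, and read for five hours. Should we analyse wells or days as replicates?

Best answer: With an unselected passenger and weeks of culturing, I'd first ask whether late samples still carry it, since failures of inheritance accumulate. Serially passaged M13 can vanish from most populations, probably that way, despite faster growth and F′ selection. Those experiments need direct phage assays and benefit from about 1% uninfected ancestor per transfer.

Such loss requires a continuous lineage, though, and you start a new infection every morning. Day twenty's infection is as young as day one's, so there is nothing to supplement.

Use days as replicates. Average the six wells in each group, take the daily difference, and report the mean of those twenty differences with its confidence interval.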